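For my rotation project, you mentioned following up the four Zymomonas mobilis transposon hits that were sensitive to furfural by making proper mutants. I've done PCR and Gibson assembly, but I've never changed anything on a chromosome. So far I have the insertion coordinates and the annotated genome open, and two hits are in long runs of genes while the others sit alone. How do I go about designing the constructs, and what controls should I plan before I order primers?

I'd make unmarked, in-frame deletions of all four by allelic exchange. First check gene orientation, spacing and any RNA-seq data, because the two hits in long runs may act by disrupting downstream expression. Even an in-frame deletion can do that by removing an internal promoter.

For each gene, Gibson-assemble roughly 750 to 1,000 bp of each flank into a suicide vector, keeping the first and last ten or so codons and sparing neighboring promoters, ribosome binding sites and overlaps. Conjugate it in, select integrants, then screen for plasmid loss. Use a vector proven in your strain, ideally with a fluorescent marker, since Zymomonas has its own levansucrase and sacB counterselection can be unreliable. Antibiotic cassette replacement is a reasonable alternative for the lone genes. It's also your fallback if essential genes lie downstream and you recover only wild type. There, use a cassette with its own promoter and no terminator, facing the same way as the operon, and leave it in, since it may keep those genes expressed.

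Plan these controls:

- Confirm each deletion by PCR and sequencing with primers outside both arms, and check gene loss with an internal pair.
- Keep a sibling that resolved to wild type, and assay it alongside the parent and original transposon mutant.
- Complement from a pBBR1-type plasmid, with empty vector in both mutant and parent. Operon genes will need a promoter supplied.

That makes about ten primers per gene. Before ordering, retest the transposon mutants at around 0, 1, 2 and 3 g/L furfural, in triplicate with matched inocula. Use fresh furfural and sealed vessels, since it oxidizes and evaporates.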